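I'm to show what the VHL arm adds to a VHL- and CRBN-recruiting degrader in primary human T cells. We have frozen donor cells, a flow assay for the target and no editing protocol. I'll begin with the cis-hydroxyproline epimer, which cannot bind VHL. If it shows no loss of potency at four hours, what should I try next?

My assay counts an outcome with two possible origins. When one fails and the other fills in, the count conceals the failure. Bacteria engineered to insert phosphoserine do something comparable: without the termination factor RF1, they substitute ordinary amino acids, and protein yield stays reassuringly high.

For me, CRBN would keep the numbers up, and I might write off a useful VHL arm. Separately, I know that an epimer can equal or exceed its parent despite a real VHL contribution, probably owing to greater exposure inside cells. I can only suspect that in T cells.

Next I should hold the compound constant and remove the ligase. The direct test is the parent in wild-type versus VHL-knockout cells. Lacking knockouts, I'll pretreat with 20 µM VH298 to occupy VHL, confirming the blockade with a VHL-only degrader. I'll also compare both compounds' CRBN engagement in live and lysed cells, looking for an epimer advantage that disappears on lysis.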